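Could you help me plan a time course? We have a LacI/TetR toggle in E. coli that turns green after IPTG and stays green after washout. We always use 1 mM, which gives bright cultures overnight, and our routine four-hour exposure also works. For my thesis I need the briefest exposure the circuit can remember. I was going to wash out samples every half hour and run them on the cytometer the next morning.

Vary the IPTG concentration along with the time. A dose that works overnight can be far too low for a brief pulse, probably because it inactivates LacI too slowly or incompletely. Five times more can bring hours down to about half an hour. Evidence across circuits is thin, so measure yours.

Cross 1, 2.5, 5 and 10 mM with 15, 30, 60 and 240 minutes, checking growth at each dose. Keep the upper doses, since a modest increase may do nothing. Wash twice and grow without IPTG for several doublings. Treat a construct lacking TetR feedback identically. It should go dark, or leftover inducer or reporter may be imitating memory.

Count the fraction of cells above a gate set on uninduced cells, because pulsed cells can be dim. For each dose, find the shortest pulse that reaches the fraction you need. Go higher until IPTG stops helping or harms growth, then add times near the boundary and check persistence. In your thesis, give duration, concentration, switched fraction and time since washout together.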